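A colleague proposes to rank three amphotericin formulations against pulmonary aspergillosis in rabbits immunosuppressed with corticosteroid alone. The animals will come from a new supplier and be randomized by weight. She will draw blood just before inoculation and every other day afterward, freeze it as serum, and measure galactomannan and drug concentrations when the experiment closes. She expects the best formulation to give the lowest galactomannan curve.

**Review.** The plan collects a baseline but reads it too late to act on it. Some catheterized rabbits receiving cytosine arabinoside, methylprednisolone and antibiotics have an index above 3 before inoculation and remain flat, so their treatment response is uninterpretable. Support for this goes no further than anecdote, but the loss can be around a third. It is an open question whether her regimen and supplier carry the same risk, and she can answer it for her batch.

She should assay every rabbit on arrival and repeat any positives during acclimatization. She should then assay again after steroid preparation. The readings probably do not reflect infection, but no cause has been demonstrated. They might arrive with particular rabbits or develop through drugs, fluids or dietary galactomannan crossing the gut.

The essential change is to read those results before randomization and inoculation. An index above 3 should disqualify a rabbit. Weaker positives need retesting, because the ideal cutoff has yet to be worked out.

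Rabbits that are persistently positive from arrival call for a check of the supplier and feed. She can try screened reserves, accepting that this uses more animals and is not a proven fix. If rabbits turn positive after preparation, she should test the drugs and fluids and review the feed first, or their replacements might do the same.

If any high baseline is found after inoculation, she should exclude that rabbit's galactomannan and retain its drug concentrations. Subtraction would make a flat trace look like a perfectly effective formulation. Exclusions must depend on pre-inoculation values and be listed by group. Before fitting curves, she should verify that the remaining controls show rising galactomannan and that each group is still large enough.

If everything is negative at both stages, her next experiment needs the same check but only a few reserves. I recommend approval provided that she inoculates only confirmed negatives, whose later sera can be assayed together.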